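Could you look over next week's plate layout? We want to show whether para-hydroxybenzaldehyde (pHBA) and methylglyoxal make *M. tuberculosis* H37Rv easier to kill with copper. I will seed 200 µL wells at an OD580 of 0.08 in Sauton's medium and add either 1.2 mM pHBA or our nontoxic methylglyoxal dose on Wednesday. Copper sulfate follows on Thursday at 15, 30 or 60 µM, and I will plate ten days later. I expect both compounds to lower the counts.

Move methylglyoxal to Thursday, freshly diluted and added with the copper. It sensitizes on that schedule, whereas pretreatment is likely to leave more survivors than copper alone. Keep pHBA on Wednesday, because it sensitizes with a 24-hour lead and appears protective without one. The size of either protective effect is unknown, but running both timings would let you measure it.

Include time-matched untreated, copper-only and aldehyde-only wells for each schedule. At each copper dose, compute log10(combination / aldehyde only) − log10(copper only / untreated). Reproducibly negative values show sensitization under that timing.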